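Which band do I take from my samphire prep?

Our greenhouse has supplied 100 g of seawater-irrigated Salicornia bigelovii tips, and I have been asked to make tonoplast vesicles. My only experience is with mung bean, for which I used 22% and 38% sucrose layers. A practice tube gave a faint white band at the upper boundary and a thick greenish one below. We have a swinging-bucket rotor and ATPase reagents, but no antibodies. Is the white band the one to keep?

Keeping only the white band would probably discard most of your tonoplast. In S. bigelovii shoots this membrane settles at around 26–31% (w/w) sucrose, or 1.11–1.13 g/mL. It would cross your 22% layer and join other membranes above the 38%. Those figures are estimates from sparse evidence, but you can find the true position without antibodies.

First, measure the osmolality of expressed shoot sap and bring your homogenization medium to that value with sucrose. Use identical EDTA and magnesium concentrations every time, because attached ribosomes make endoplasmic reticulum heavier.

Next, pour a continuous gradient from 20% to 45% sucrose, add the microsomes, and spin at 4°C and 100,000 × g for roughly 14 hours. Draw off a dozen equal fractions. Read the weight percent sucrose, w, on a refractometer. Density at 20°C is approximately 0.998 + 0.0038w + 0.000017w² g/mL.

Assay every fraction for bafilomycin-sensitive ATPase, which marks tonoplast, and vanadate-sensitive ATPase, which marks plasma membrane. Use chlorophyll for thylakoids, NADPH-cytochrome c reductase for endoplasmic reticulum and cytochrome c oxidase for mitochondria.

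Now divide each fraction's total bafilomycin-sensitive activity by the sum across the gradient. This matters most, because a faint upper band can have excellent activity per milligram while contributing little to the yield. Combine the peak fractions. In future, use layers slightly lighter and slightly denser than that peak and take their interface.

If you cannot do the overnight run first, try 23% over 33% for two to three hours at 100,000 × g. Take the band between those layers. This shortcut is untested, so assay the top band and pellet as well before discarding anything.

Finally, if you need transport activity, avoid carbonate and urea, and look for bafilomycin-sensitive fluorescence quenching that ammonium reverses.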